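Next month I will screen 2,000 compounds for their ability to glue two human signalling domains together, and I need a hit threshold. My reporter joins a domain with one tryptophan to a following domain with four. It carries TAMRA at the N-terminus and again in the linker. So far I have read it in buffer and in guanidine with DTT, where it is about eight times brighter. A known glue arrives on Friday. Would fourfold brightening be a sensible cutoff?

Rebuild the reporter with one N-terminal dye followed by the four-tryptophan domain, and set the cutoff from its response to the known glue. A fourfold threshold could discard every real hit.

Unfolding reveals how much quenching exists, but binding may release very little of it. Your two dyes may stay mutually quenched in the bound state, and your richer domain is poorly placed to touch the N-terminal dye. Try ATTO520 in the new construct.

At equal reporter concentrations, measure fluorescence with solvent alone (F0), with saturating glue (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Your usable response is Fsat/F0, whereas Fden/F0 is only a ceiling. The fraction released is (Fsat − F0)/(Fden − F0). Even a good design may brighten only about one and a half times.

Use replicate control wells to place the cutoff above solvent noise and below the glue signal, and confirm hits by titration. The layout advice rests on one domain pair, so run your existing reporter alongside the new one.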